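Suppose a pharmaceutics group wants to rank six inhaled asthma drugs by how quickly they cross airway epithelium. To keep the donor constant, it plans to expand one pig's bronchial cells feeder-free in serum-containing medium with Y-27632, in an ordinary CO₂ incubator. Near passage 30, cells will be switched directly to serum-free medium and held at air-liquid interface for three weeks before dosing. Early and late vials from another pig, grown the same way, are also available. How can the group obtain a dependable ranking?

Question 1. What could undermine the ranking before any drug is added?

The ranking requires an intact barrier, since drug passing through holes says little about transport across epithelium. Pig bronchial cells expanded this long at ambient oxygen can form monolayers that disintegrate within about two weeks at air-liquid interface, ahead of the planned dosing day. Growth, shape and p63 give no warning. The mechanism has not been identified, and applying low oxygen or Y-27632 during differentiation does not save affected cultures.

Question 2. How should the new isolate be prepared?

Above all, it should be expanded at 2% O₂ from isolation onward, in a tri-gas incubator at 5% CO₂ and 37 °C. Coat flasks with 10 µg/cm² collagen I. Feed with cFAD (75:25 DMEM:F12, 10% fetal bovine serum and the cFAD supplements) containing 10 µM Y-27632. Then differentiate at ambient oxygen with the same inhibitor concentration. Omitting it generally leaves gaps, which would inflate apparent permeability. Expect tight, ciliated monolayers that make mucins, though less than early cells do, and confirm this at the assay passage. Without the incubator, bank plenty of cells early and differentiate at around passage 2, when ambient expansion is fine.

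Question 3. Can the other pig's late vials be used in the meantime?

They can if they pass a functional test. Differentiate that animal's early and late cells side by side at ambient oxygen, with and without Y-27632, recording resistance and detachment for 21 days. If the late cells stay intact and produce cilia and mucins, keep them and their culture method. If both passages fail, investigate the differentiation procedure. If failure is confined to the late cells, go back to the early vials. Begin ranking drugs only with a stock that holds its barrier through the day of dosing.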